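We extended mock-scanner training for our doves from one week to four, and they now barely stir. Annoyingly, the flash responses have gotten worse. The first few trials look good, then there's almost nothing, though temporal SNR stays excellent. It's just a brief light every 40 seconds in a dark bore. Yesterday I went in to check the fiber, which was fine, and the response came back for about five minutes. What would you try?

Your doves are probably falling asleep. Four weeks of training has made them comfortable in a dark, monotonous bore, and your visit woke them for five minutes. Habituation to the flash is the runner-up, since a disturbance can reverse that too. Excellent temporal SNR and a working fiber make hardware unlikely.

I'd try the following, in order:

1. Watch the stimulated eye with an MR-compatible infrared camera, and log breathing. Birds can sleep with one eye closed, so see both if possible. Once the response fades, make a noise without touching the fiber. If responses disappear with lid closure and return with opening, drowsiness is your answer. Fading in a bird that looks alert favors habituation, although open eyes don't guarantee wakefulness.

2. Give them a reason to stay awake. With ethical approval, withhold water overnight, offer about 0.2 ml at the beak tip with every flash, and restore free access afterward. No task is needed, and drinking barely moves a head fixed by an implanted pedestal. Log jaw movements with a piezo sensor and check that responses now last, since the gain is uncertain. Reward also drives activity, so analyze a primary visual area such as the entopallium, adding light-only and water-only trials if you need purely visual responses.

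3. Test habituation separately by changing the flash color or pattern after the fade, without other disturbance. Then return to the original. Recovery only to the new stimulus suggests habituation, whereas recovery to both suggests arousal.

4. Use runs of three to four minutes, within the window your visit bought you. Between runs, talk to the bird or give a gentle air puff to the body, varying the cue. Wait about 30 seconds before the first trial so the response to the cue settles.

5. Add dim, steady background light, and scan early in the birds' light phase after an undisturbed night. You lose some flash contrast, but darkness encourages sleep.

6. Make the stimulus less predictable. Jitter the interval between about 25 and 55 seconds, and try a few seconds of flicker at varying rates, around 2 to 8 Hz.

For the next birds, try two to three weeks of training, stopping once they are calm and motion is acceptable. If the current ones still doze, a simple rewarded task, such as opening the beak for water, is the fallback, though it takes training.

Your existing data may be partly usable. Analyze the first few trials separately, with the same cutoff for every bird.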